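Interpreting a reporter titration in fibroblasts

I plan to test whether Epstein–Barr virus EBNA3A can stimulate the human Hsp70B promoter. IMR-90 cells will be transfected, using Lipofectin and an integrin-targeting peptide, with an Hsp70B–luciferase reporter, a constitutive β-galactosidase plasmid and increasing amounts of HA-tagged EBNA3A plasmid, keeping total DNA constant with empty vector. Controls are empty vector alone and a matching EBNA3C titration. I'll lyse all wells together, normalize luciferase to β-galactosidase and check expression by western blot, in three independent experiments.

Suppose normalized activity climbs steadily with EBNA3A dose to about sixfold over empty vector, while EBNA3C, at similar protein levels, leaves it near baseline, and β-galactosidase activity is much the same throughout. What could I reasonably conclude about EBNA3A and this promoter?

I first ask what separates the EBNA3A wells from empty vector besides EBNA3A's own activity. Total DNA and transfection reagents are matched, so delivery stress should cancel. Normalization could mislead if EBNA3A repressed the β-galactosidase plasmid, but that would take a roughly sixfold fall, and the activity is flat. The rise is therefore in luciferase.

Those wells also make a large foreign protein, which matters because Hsp70B responds to misfolded protein. Yet EBNA3C, a related nuclear protein of similar size, does little at similar abundance, so general protein burden is an unlikely explanation. That comparison is soundest if both proteins are detected through the same tag.

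Could the HA tag make EBNA3A in particular misfold? It would have to turn an otherwise inactive protein of over 900 residues into a sixfold activator. A nine-residue epitope might shift potency somewhat, but I see no reason to expect it to create the whole response, and a similarly tagged EBNA3C would exclude an effect of HA itself. Untagged EBNA3A would be an easy confirmation, though I wouldn't hold up the conclusion for it.

I would conclude that EBNA3A stimulates the transfected Hsp70B promoter dose-dependently in IMR-90 cells, by about sixfold at the top dose, and that EBNA3C does not share this activity at comparable levels. I couldn't yet say whether it acts at the promoter or indirectly, for example through HSF1, or whether the endogenous gene responds during infection. Mutating the heat-shock elements and measuring endogenous transcripts would be my next steps.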